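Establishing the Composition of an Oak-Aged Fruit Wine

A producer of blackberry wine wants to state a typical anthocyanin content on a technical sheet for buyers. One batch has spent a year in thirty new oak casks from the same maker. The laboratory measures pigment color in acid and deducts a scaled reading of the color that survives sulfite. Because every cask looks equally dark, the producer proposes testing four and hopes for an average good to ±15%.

Equal darkness does not guarantee equal anthocyanin results. When roughly half the pigment is polymeric, this assay reports a small difference between larger quantities, which magnifies variation in both. In year-old grape wine, the coefficient of variation (CV) among matched barrels can reach 30–50%, some ten times that of color intensity. Blackberry wine may behave differently, so measure its CV before settling on four casks.

Begin by sampling several casks separately. Test each sample by the existing procedure and by liquid chromatography or the pH-differential assay. Limited evidence puts these alternatives at 3–10% in grape wine, for unknown reasons, and only shared samples will show whether they help here.

For each assay, divide the standard deviation of the cask means by their average and express it as a percentage. Then find the smallest n satisfying n ≥ (t × CV/15)², where t is the two-sided 95% value for n − 1 degrees of freedom. A CV of 37% calls for about 26 casks, whereas 10% calls for five. State the assay and the achieved interval on the sheet.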